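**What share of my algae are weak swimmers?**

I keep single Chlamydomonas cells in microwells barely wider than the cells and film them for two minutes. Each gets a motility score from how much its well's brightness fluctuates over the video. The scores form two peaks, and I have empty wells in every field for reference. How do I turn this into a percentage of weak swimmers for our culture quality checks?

**Best answer**

First check whether individual algae change pace. Confined bacteria can alternate between vigorous and quiet spells. If your algae do too, the lower peak includes good swimmers filmed during a lull, however reproducible it is.

Slide a window along each brightness trace, trying 5 seconds first, and divide its standard deviation by an empty well's. If these values show two levels, put a threshold between them. Count an alga as persistently weak only if it stays below that threshold almost throughout. Report average time spent quiet separately, along with the video length.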